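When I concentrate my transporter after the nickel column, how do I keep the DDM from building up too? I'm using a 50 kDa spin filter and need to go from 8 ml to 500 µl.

Switch to a 100 kDa filter if your protein will tolerate it. DDM micelles are roughly 70 kDa, so a 50 kDa membrane retains most of them, and your 16-fold concentration could turn 0.03% into nearly 0.5%. Many transporters are retained at 100 kDa because of their detergent belt, but small ones can leak, so test a little and keep the flow-through. Spin at about 2,000 g in five-minute bursts, mixing between them.

It also helps to start with less detergent and volume. Wash and elute in 0.02% DDM, about twice the CMC, use only as much resin as you need, and pool just the peak fractions. Letting each half column volume of elution buffer sit for five minutes sharpens the peak. Going from 2 ml to 500 µl leaves you at 0.08% at worst.

If the protein passes through 100 kDa, keep the 50 kDa filter and use that smaller elution, or bind it to a small ion exchange column and step it off with salt. Gel filtration afterwards removes much of the excess, provided the protein separates from empty micelles.

Dialysis removes DDM very slowly, and topping up with DDM buffer on the filter only adds more. If gel filtration is already your next step, some build-up is usually fine as long as the peak stays symmetrical.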